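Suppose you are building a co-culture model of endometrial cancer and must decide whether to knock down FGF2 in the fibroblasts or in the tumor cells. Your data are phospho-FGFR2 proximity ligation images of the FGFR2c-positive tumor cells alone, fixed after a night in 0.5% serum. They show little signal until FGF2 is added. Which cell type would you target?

The usual reasoning picks the fibroblasts, but it assumes that starved tumor cells still make their normal FGF2. That production may depend on serum, even though the response to added ligand does not. So first image the tumor cells in 10% serum, keeping a 16-hour starved set for comparison. Measure their own FGF2 and basal phosphorylation in each. If both are strong only in full serum, include the tumor cells in your knockdown. Labs see different outcomes with different cells, and some FGF loops need no serum, which is why you measure before choosing.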